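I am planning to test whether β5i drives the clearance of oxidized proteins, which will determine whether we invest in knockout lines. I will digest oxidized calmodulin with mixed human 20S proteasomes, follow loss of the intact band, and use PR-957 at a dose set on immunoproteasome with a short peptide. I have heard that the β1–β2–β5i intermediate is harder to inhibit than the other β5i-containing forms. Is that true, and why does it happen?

Yes. Purified human β1–β2–β5i needs more PR-957 to lose all its chymotrypsin-like activity than immunoproteasome or β1i–β2–β5i does. The presence of β1 instead of β1i might change the β5i site, or some of the cleavage might come from a different subunit, such as β1.

For your substrate, a contribution from another subunit is the likelier reading. The intermediate's degradation of oxidized calmodulin is only partly inhibited at 1 µM, and going to 10 µM adds little. Continued band loss therefore cannot simply be assigned to standard proteasome, nor assumed to be hidden β5i activity.

Here is the plan I would follow.

1. Assemble purified standard proteasome, immunoproteasome and the intermediate. You can make the last from standard-proteasome cells overexpressing β5i, verifying full replacement of β5 by mass spectrometry.

2. Titrate PR-957 on all three using oxidized calmodulin itself. A dose established with a peptide need not transfer to a protein, and each additional protein needs its own check.

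3. Titrate a defined mixture of standard proteasome and intermediate too. Assay both components separately at the amounts mixed, and divide the intermediate's rate by their sum to get its expected share.

4. Repeat the intermediate series with a β1 inhibitor, to learn whether the persistent degradation requires β1.

5. If your original dose falls short, look first for a higher one that blocks the intermediate, spares standard proteasome and removes the expected share from the mixture. A 30-minute pre-incubation at 37°C with 1 µM is a starting point, though you should expect incomplete inhibition with calmodulin. Do not keep escalating, since high doses inhibit standard β5.

6. If you find no such window, or the β1 inhibitor eliminates the remainder, measure β5i directly with an activity probe.

Hold off on the knockout lines until these controls show what the surviving degradation represents.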